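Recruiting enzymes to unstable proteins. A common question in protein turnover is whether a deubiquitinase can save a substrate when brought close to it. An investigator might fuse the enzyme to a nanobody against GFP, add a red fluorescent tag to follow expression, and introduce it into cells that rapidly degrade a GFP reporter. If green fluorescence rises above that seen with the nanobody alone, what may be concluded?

Such a rise shows stabilization, but does not prove catalysis. Omitting the enzyme removes its mass and interaction surfaces together with its activity. The essential comparison is a matched fusion with an inactivated catalytic site.

In 293T cells, dead truncated USP7 bound to Ub-R-EGFP through vhhGFP4 can rival the active enzyme, and potent inhibitors can appear almost powerless. Tight binding is required, although the mechanism is unsettled. Other binders and reporters may be free of the effect.

The investigator should therefore compare active, dead and enzyme-free constructs, plus the red tag alone, at equal expression, adding a validated inhibitor where one exists. A tight tether is acceptable if the dead fusion remains near baseline and the inhibitor fully suppresses the active signal.

Otherwise, vhhGFP4 should be replaced by its R35Q variant, which restores catalytic dependence with USP7 while preserving useful recruitment. For another binder that fails, try several single interface mutations, recognizing that no suitable affinity may exist. Screen compounds only with a tether that passes these checks.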